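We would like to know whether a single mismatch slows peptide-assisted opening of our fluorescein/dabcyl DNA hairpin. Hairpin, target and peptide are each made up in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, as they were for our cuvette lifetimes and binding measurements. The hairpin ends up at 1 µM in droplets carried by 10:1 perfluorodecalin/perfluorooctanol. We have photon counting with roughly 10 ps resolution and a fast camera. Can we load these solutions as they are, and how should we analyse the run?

You can load them as they are. Carrying a cuvette buffer into this oil causes trouble when the buffer is low in salt, because the hairpin's decay can then be distorted in droplets. All your solutions already contain 150 mM NaCl, so the mixed droplets will too. Go ahead with the normal controls and analysis.

1. Dilute the peptide and DNA before they meet, to avoid aggregation.

2. Record the hairpin and both annealed products on the chip, with and without peptide, and compare them with their cuvette decays, as for any new construct. Differences of about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime are acceptable. Look for a reduced chi-squared below 1.1 in a shared fit.

3. Read an equilibrated sample near the start, middle and end of the channel to confirm a steady baseline.

4. Run the matched and mismatched targets at identical concentrations. Measure droplet speed with the camera, and divide each distance from the junction by that speed to get reaction time.

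5. Fit each decay to F = (1−α)F_start + αF_product, convolved with the instrument response. Hold the references fixed with amplitudes summing to one, and give each target its own product reference. The model assumes that hairpin conformers exchange much faster than they react.

6. Should structured residuals appear briefly, use F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with one τ for the whole time course. Here β is the intermediate fraction. Your resolution can reveal a species with a lifetime near 50 ps. A bright intermediate may resemble product, so compare with longer stopped-flow traces.

7. Plot the product fraction α against time for each target, and compare the fitted rates across repeat runs to see whether the mismatch slows the reaction.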